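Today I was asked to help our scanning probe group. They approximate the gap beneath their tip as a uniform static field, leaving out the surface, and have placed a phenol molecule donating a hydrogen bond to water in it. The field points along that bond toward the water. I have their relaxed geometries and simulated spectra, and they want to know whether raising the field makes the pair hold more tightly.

Their distances cannot settle this, since binding can deepen while the contact barely moves. I will optimize phenol and water separately at every field, dipoles aligned, so that their individual stabilization is accounted for. My reported strength will be D(F) = E_phenol(F) + E_water(F) − E_pair(F).

A falling phenol O–H frequency would back up a rising D. In simpler dimers, they agree qualitatively beyond about 0.5 V/Å, while near that value the frequency can fall without stronger binding. That boundary may differ here, so I will plot one against the other and believe the energy wherever they part.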